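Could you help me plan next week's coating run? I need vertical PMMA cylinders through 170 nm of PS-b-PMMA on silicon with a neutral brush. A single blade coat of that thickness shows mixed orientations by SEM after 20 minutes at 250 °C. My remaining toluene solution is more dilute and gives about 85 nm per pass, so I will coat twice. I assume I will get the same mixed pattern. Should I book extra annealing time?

Keep your present anneal for now, because two coats may order differently from your single one. Blade coating can leave the first layer largely intact. On heating, each layer apparently microphase-separates before the boundary heals, and the new domains slow further mixing. The orientation chosen early can then last through the anneal.

1. Check that the first coat survives. Measure after each pass, looking for about 85 and then 170 nm. Start with 1–3 wt% polymer in toluene, 15–35 mm/s and a gap near 50 µm. Adjust solvent, concentration and speed until the thicknesses roughly add. Substantial redissolution should weaken the effect.

2. Anneal and image a lone 85 nm coat. This is your most important sample, because the prediction rests on it. If its cylinders stand vertically, expect both layers to do likewise, then register and fuse. Treat that as a hypothesis, since a buried boundary differs from a substrate or free surface. With PS cylinders, layering can favor horizontal order instead.

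3. If you later use two different polymers, try both coating orders. Expect their native morphologies to stack first and form hybrids as chains mix. Pre-annealing the bottom coat makes it a stronger template.

4. Heat pieces of the double coat alongside single 170 nm coats of the same composition. Quench pairs below the glass transition after roughly 5, 60, 300 and 1200 seconds. Differences that fade are transient, while lasting ones suggest kinetic trapping.

5. Infiltrate the PMMA with metal oxide, remove the polymer and image cleaved edges. Top views cannot tell you whether cylinders reach the substrate. A seamless section does not mean that layering had no effect.

The evidence on orientation is qualitative, and independent early ordering is an inference, so let these sections decide which recipe you adopt.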